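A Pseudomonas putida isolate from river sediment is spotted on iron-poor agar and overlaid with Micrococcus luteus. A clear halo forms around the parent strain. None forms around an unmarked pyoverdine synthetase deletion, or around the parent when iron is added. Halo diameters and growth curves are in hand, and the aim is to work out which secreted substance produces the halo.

A halo reflects everything a colony releases. Let P be pyoverdine and X any antimicrobial dependent on its pathway. The parent gives halo H(P, X). Deletion and iron each give roughly H(0, 0), so neither separates P from X.

Attribution therefore requires H(P, 0). Apply HPLC-pure pyoverdine at the parent's concentration, using the same indicator and agar. Also seek media or mutants giving abundant pyoverdine without activity, which would argue that P is insufficient. Name pyoverdine only if it reproduces the halo and the activity purifies with it.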